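MitoTracker Red is supposed to show us mitochondria as they are in life. In Arabidopsis, though, stained mitochondria can look larger and longer than genetically marked ones, possibly because the dye affects membrane voltage. Repeating the staining simply repeats the bias.

A proteasome inhibitor is supposed to preserve a short-lived protein so we can identify its partners. With HMG CoA reductase it does preserve the protein, yet can reduce recovery of one true partner, for reasons still unknown. Both aids alter what we came to see.

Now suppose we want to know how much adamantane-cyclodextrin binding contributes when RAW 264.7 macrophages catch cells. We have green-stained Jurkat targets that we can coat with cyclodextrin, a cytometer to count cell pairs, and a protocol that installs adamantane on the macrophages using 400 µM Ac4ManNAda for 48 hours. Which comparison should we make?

Once more, an aid goes into living cells, which may react to it. Our sugar is the counterpart of the dye and inhibitor, and capture is what it might disturb. Compare labeled with unlabeled macrophages, and any general gain in grip gets counted as recognition.

And these cells do react. Before meeting cyclodextrin they have extra CD11b, and roughly as much CD86 and F-actin as after lipopolysaccharide, although nitric oxide is not induced. Free adamantanes partly reproduce that state and the bare sugar ManNAc doesn't, so the cage is the likely stimulus.

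We can't omit this probe, since binding requires it. Instead, give one labeled batch coated and uncoated targets, and subtract. Preblocking the coat with amantadine should erase much of the difference. Then track activation separately, measuring markers and uncoated-target capture after vehicle, full reagent, amantadine up to 800 µM, fivefold ManNAc, and dose-matched Ac4ManNAc.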